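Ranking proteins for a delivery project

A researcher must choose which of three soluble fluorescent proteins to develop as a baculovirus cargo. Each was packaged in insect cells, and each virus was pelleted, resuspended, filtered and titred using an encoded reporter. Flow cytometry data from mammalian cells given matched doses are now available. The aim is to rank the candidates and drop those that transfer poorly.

Postpone the ranking, because these stocks were filtered after concentration. That treatment can sharply depress protein transfer with little effect on reporter titre, so a good candidate may look poor despite matched dosing. No general loss factor exists to correct the figures.

Remake all three, filtering only the dilute harvests and using aseptic technique thereafter. Check for contamination, then apply equal, non-saturating transducing units per cell. Read cellular cargo at 4–8 hours and confirm comparable reporter expression at 24 hours. Rank the candidates on these new measurements, allowing for their differences in brightness.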